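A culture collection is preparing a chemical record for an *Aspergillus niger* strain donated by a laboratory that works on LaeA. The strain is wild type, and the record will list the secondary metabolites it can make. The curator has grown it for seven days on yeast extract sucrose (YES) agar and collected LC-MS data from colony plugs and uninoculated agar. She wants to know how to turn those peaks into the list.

The usual approach reads production from YES, and its flaw arises in mutant comparisons, where YES can bypass LaeA and conceal dependence visible on Czapek yeast autolysate agar.

A fungal peak appears when any route activates its pathway sufficiently. The peak therefore proves capacity without revealing which regulator was needed. This record concerns only the capacity of one wild-type strain, so a bypass cannot falsify an entry, and abundant production helps.

The curator should keep YES, exclude peaks from the blank agar, identify the remainder and list them with the growth conditions.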